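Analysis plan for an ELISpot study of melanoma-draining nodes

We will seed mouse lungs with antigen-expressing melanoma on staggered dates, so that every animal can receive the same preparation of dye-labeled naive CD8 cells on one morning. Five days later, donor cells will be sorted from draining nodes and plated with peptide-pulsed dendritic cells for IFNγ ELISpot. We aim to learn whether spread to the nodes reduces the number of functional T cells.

The primary comparison will be between tumors aged one and seven days at transfer, with day 14 and unchallenged groups alongside. Comparing only the youngest and oldest would confound age with invasion. Established lung nodules can activate CD8 cells but yield few IFNγ producers before invasion, while day 1 transfers can respond well. Because laboratories report differing results, we will test for this in our model.

IFNγ will be expressed as (spots with peptide − spots without peptide) ÷ donor cells plated. Division will be recorded separately during sorting, since low spot counts alone cannot distinguish missing antigen from poor function.

A portion of each node will be screened by calibrated Trp2 PCR. A noninvasive line will follow the same schedule, because the aggressive line may invade before harvest. Differences between lines will not be attributed solely to invasion.

If day 7 matches day 1, we will report no defect at that stage. If day 7 cells divide but give few spots from tumor-free nodes, we will conclude that the loss precedes detectable spread.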